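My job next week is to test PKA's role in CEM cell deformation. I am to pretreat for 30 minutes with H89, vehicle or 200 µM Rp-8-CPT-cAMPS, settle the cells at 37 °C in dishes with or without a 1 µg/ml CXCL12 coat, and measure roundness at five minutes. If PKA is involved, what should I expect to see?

One of these inhibitors competes with something whose concentration may move during the assay. If the stimulus pushes that concentration up, my fixed dose becomes effectively smaller. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP level giving half-maximal activation.

So which way does cAMP move? Gi coupling suggests down, but in CEM cells CXCL12 sends it briefly up, partly through calcium. I should expect H89 to block while the Rp compound, probably outcompeted, merely rounds resting cells. I could easily misread that as H89 hitting another kinase.

Before entertaining that reading, I need a weaker stimulus, since the antagonist reduces deformation with about a third as much chemokine. I'll add dishes coated at 0.3 µg/ml, leave the drug at 200 µM, and make sure vehicle cells still deform. At both coatings, I'll measure the change from each treatment's own baseline.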